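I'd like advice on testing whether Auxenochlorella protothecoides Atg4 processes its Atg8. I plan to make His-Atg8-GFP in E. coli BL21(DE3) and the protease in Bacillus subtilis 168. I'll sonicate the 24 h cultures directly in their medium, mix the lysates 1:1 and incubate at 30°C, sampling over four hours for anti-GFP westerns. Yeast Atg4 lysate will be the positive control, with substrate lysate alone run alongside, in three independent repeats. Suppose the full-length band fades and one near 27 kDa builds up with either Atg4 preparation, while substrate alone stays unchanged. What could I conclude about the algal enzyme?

The detail that matters is sonicating Bacillus subtilis 168 in its own medium. This strain secretes several proteases, including subtilisin and neutral protease, and they are abundant in a 24 h stationary culture. Both Atg4 preparations will carry them, along with the intracellular proteases, while your substrate-only sample contains no Bacillus material.

Those enzymes could readily produce your whole result. Folded GFP resists proteolysis, but the junction with Atg8 is exposed, so nonspecific digestion also removes the full-length band and leaves a fragment near 27 kDa. A western cannot reliably distinguish that from cleavage after Atg8's conserved glycine. The yeast Atg4 control, made the same way, shares the problem, and three repeats would simply reproduce it.

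You could therefore conclude that something in the preparations cuts the fusion, but you could not yet credit the algal enzyme.

Run empty-vector Bacillus lysate and a catalytic cysteine mutant of the algal Atg4 alongside, and include a substrate with the target glycine changed to alanine. Reduce the background by washing the cells before lysis and adding PMSF and EDTA, which should largely spare this cysteine protease, or preferably express it in E. coli and purify it. Cleavage that requires both the catalytic cysteine and the substrate glycine would show that the algal Atg4 processes its Atg8.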